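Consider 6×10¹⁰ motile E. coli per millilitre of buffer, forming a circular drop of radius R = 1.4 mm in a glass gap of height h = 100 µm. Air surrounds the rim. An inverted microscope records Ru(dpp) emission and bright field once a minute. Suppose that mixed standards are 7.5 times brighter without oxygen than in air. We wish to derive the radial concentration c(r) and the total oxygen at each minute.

Transport determines which pixels are usable. Oxygen lasts for a time c_sat/(k·n), during which it diffuses a distance L = √(D·c_sat/(k·n)). Take diffusivity D = 2×10⁻⁵ cm²/s, saturation c_sat = 1.5×10¹⁷ molecules/mL, uptake k = 4×10⁴ molecules per cell per second and our density n. Then L ≈ 350 µm, a quarter of R. The middle should become anoxic, leaving its bacteria to stop and sediment.

Now follow the light. With F = I/I_air, linear quenching gives

c/c_sat = (7.5/F − 1)/6.5.

Anoxic liquid should show F = 7.5. If sediment beneath it halved the signal, we would calculate (2 − 1)/6.5, or about 15% saturation, where the truth is zero. The halving is only illustrative, as the real loss has not been quantified. Mixed standards cannot supply it because they contain no settled layer, and transmitted light does not reveal the cells' depth.

It follows that the equation must be confined to swimming regions:

1. Find the core radius a from each minute's bright-field image, checking at high power that the enclosed cells are immotile. Never reuse a, since the core evolves. Without a core, a = 0.

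2. Designate r < a as inferred anoxic and discard its fluorescence.

3. For a < r < R, average background-subtracted intensity in rings, noting possible scattering by the dense band at the rim.

4. Normalise and apply the equation, or an empirical curve if the standards require one.

5. Obtain the total as N = 2πh∫c(r)·r dr, from a to R.

Consistency requires c(a) ≈ 0 and, initially, R − a ≈ L. It does not require c(R) = c_sat, because oxygen may cross the interface slowly.

Lifetime imaging could check the assigned zero. The reasoning may fail if oxygen enters from above or below, or if swimming does not track oxygen availability.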